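"The hormone leaves these channels alone" is the hasty reading of an unchanged recording from smooth muscle. Yet angiotensin II does inhibit its calcium-activated potassium channels. They barely open at rest, and the hormone's own calcium signal opposes the inhibition. Hold calcium high beforehand, and the suppression is obvious.

More generally, a regulator can look inert if the baseline chosen leaves it nothing to change.

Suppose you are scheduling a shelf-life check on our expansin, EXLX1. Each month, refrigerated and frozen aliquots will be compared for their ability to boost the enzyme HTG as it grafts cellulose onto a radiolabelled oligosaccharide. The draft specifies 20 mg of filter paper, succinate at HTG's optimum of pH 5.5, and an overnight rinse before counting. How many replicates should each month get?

Replication pays only if active and dead expansin give different readings. Here the optimal buffer corresponds to the resting cell: EXLX1 gives insignificant stimulation at pH 5.5, so sound and spoiled stocks would look alike. The remedy differs, however. The channels need more baseline activity, whereas HTG must be moved off its peak, where it possibly loosens cellulose without assistance. On limited evidence, enhancement is largest at 4.5 and moderate at 6–6.8.

1. Before storing anything, test fresh expansin against matched buffer at pH 4.5, 5.5, 6.0 and 6.8, at least in triplicate and within the linear period.
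2. Subtract inactivated-enzyme blanks, and select the pH giving the clearest difference in rates.
3. Confirm there that the signal rises across 0, 0.4 and 0.8 µg expansin.
4. Set monthly replication from the scatter at that pH, using no fewer than three reactions per treatment.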